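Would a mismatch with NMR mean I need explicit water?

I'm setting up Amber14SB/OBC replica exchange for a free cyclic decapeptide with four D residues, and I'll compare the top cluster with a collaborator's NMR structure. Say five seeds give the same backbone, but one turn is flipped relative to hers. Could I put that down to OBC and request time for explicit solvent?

**Best answer**

No. Seeds facing the same barrier can all stay in the same non-native basin. In implicit-solvent work on these rings, agreement within a protocol is tighter than agreement between protocols, so five matches don't show equilibrium.

Build your prediction from a pool:

- Run OBC replica exchange with Amber14SB and separately with Amber96, using eight replicas across 300–455.5 K, 1 μs apiece, and 1 ps exchanges.
- Add 10 μs of simulated tempering each for Amber14SB/GBN2 and Amber96/OBC, using eight rungs across 300–500 K and 6 ps exchanges.
- Cut the first 10%, combine equally many 300 K frames from each, align, and cluster with HDBSCAN on backbone principal components explaining 80% of the variance.

The biggest cluster's centroid typically lands about 1 Å from the experimental backbone.

To diagnose the flipped turn, redo your original run with only the top temperature increased. If its 300 K share drops far beyond your seed-to-seed scatter, treat it as trapped. Otherwise the cause is unsettled. Hold the explicit-water request and send your collaborator the pooled centroid.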